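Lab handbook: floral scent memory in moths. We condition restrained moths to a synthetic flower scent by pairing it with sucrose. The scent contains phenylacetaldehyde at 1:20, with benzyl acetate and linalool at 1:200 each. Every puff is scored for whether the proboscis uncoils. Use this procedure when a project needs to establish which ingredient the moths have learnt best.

1. Prepare all three ingredients at 1:2000, 1:200 and 1:20. The 1:2000 set matters most, being tenfold below the weakest training level. At training strength, even a poorly learnt odour can uncoil the proboscis, so unequal memories may score alike.
2. Check that separate moths can learn and distinguish the ingredients at 1:2000. Otherwise, failure to smell one could pass for failure to learn it.
3. Run a pilot, because this spacing rests on limited honeybee evidence. Go lower if everything matches the full scent, or use an intermediate dilution if all responding stops.
4. Train at least 30 moths, then test without reward from weakest to strongest, shuffling ingredients within levels to spread order effects.
5. Insert briefly rewarded scent trials between tests to limit extinction. Exclude and report moths that stop responding to these.
6. Run Cochran's Q, then McNemar tests against the full scent at 0.05/9, since there are nine paired comparisons. Report proportions too. An ingredient that alone holds up at 1:2000 is the best learnt in this scent.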